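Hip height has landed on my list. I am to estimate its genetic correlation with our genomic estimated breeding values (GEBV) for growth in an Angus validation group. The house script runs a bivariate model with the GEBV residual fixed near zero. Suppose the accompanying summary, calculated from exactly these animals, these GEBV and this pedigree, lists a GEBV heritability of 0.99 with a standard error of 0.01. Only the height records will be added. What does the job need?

The script treats the GEBV as fully heritable. That becomes a problem when a good part of its variation does not follow the pedigree, as happens in some beef populations with imputed genotypes and recorded parentage. Whether the source is faulty data or weak family links, the sign is an estimated GEBV heritability clearly below 1.

Here I have 0.99 with a very small standard error, for the same values and relationships that I will analyse. Adding heights changes neither the GEBV nor the pedigree. There is practically no leftover GEBV variance for a residual to describe, so the script's constraint is adequate.

That leaves the ordinary work. I'll pre-adjust height for age, drop single-record contemporary groups, and fit a mean for the GEBV and contemporary group for height. REML will estimate the two additive variances, their covariance and the height residual.

I'll run the house script unchanged, with the GEBV residual variance and covariance fixed near zero, and send back the genetic correlation with its standard error.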